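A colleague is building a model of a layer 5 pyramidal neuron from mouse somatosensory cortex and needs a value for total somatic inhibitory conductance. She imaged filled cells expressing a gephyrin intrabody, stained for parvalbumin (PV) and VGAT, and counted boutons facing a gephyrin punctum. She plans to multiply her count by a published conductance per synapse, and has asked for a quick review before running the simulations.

The count should be redone first, because any shortfall passes straight into the model. Roughly a fifth to a third of real somatic inhibitory synapses can lack detectable gephyrin, and intrabody imaging may reject over half of touching PV boutons. The retained boutons also tend to be larger. Undetected gephyrin does not mean a synapse is silent, although counting every touching bouton would admit bystanders.

She should stain spare sections for PV, VGAT, the GABA-A receptor α1 subunit and gephyrin. With gephyrin hidden, she should find all PV/VGAT boutons touching each filled soma and accept those with α1 between bouton and cell, setting distance limits against shifted-channel controls. She can then score gephyrin through every plane and report appositions, confirmed synapses and the gephyrin-positive fraction per cell and animal. The confirmed count goes into the model. A fixed multiplier cannot rescue the old count, because the missing fraction varies between cells.

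Evidence is limited and labs disagree, so she should check some gephyrin-negative contacts by serial electron microscopy before treating her number as absolute.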